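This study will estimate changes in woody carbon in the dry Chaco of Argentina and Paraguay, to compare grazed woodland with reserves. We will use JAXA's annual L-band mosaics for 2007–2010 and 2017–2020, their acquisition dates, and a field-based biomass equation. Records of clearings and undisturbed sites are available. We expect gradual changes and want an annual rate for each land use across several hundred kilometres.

In southern African woodland, subtracting these mosaics can produce false change from path stripes and sensor offsets of about 1 dB. Practical experience is that moisture does not fully explain the offsets. We will therefore check for both in the Chaco and proceed as follows.

1. We will inspect every year and consider dropping those with widespread striping.
2. We will cross-calibrate the sensors at stable sites, excluding steep slopes and wetlands and reserving some sites for validation. Any real average growth at the calibration sites will disappear with the offset.
3. We will aggregate backscatter to one hectare. For every early–late pair, up to 16, we will calculate annual percentage change in linear power as 100 × (late − early) / (early × years elapsed).
4. Within windows 240 km across track by 90 km along track, we will segment each change map by days between acquisitions. For each segment, we will calculate the first and third quartiles of change and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
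5. We will flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs. We will shift the window by one-third, repeat, and mask an area from a pair when more than half its windows flag it.
6. We will average each period at full resolution, initially weighting each year by its surviving pairs. We will weight acquisition dates likewise, convert to biomass, subtract, and divide by each pixel's interval.

Screening misses bias shared by a whole period, composites can miss disturbances lasting one or two years, and backscatter saturates around 50–75 Mg C/ha.

This screening is workable but has not been shown to outperform plain averaging or moisture correction, so we will run both on the calibrated data too. We will report rates from the version that retains known clearings while best suppressing path edges and change at reserved sites.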